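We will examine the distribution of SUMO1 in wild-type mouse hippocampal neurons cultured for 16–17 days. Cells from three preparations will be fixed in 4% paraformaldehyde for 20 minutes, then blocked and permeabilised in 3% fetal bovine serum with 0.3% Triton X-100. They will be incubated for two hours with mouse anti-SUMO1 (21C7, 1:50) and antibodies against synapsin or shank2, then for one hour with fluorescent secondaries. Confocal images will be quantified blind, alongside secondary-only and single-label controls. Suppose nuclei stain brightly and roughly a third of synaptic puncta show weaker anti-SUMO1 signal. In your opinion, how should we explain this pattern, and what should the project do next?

Immunofluorescence reports wherever an antibody binds, whether or not its target is there. Secondary-only and single-label controls check secondary background and channel crosstalk, but neither tests what 21C7 recognises. Bright nuclei fit SUMO1's abundant nuclear substrates. The weaker puncta are less secure, because modest off-target binding in protein-dense synapses at 1:50 could account for all of them, and would survive both blinding and replication.

The pattern therefore does not establish synaptic SUMO1. Next, stain SUMO1-knockout neurons alongside wild type at identical settings, comparing synaptic intensity and the fraction of positive puncta. Nuclear staining should drop sharply. Puncta that persist equally are non-specific, whereas a clear reduction would support synaptic SUMO1.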